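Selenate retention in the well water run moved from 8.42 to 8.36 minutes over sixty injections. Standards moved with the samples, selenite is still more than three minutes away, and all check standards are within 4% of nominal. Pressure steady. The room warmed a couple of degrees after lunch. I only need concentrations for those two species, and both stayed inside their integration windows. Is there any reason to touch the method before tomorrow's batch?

No, leave the method as it is. A shift of 0.06 minutes is under four seconds, or about 0.7%, which is ordinary over sixty injections. The warmer room could easily account for it, as could a slight change in the eluent. The standards moved with the samples, so peak identity is secure, and check standards within 4% show that the concentrations are sound.

Tomorrow, equilibrate as usual and confirm that both peaks in the first standard sit comfortably inside their windows, tails included. Recentre the windows if needed, then run with your normal checks. It would only deserve another look if retention kept falling day after day, the peaks broadened or split, or the check standards began to miss your limits.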